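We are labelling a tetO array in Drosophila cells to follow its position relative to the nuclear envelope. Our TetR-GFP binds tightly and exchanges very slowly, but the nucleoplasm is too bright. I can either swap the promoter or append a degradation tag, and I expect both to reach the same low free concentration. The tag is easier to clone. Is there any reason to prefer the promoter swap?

Yes, choose the weaker promoter and keep TetR stable. A degradation tag can strip protein from the array, so sites empty through destruction as well as dissociation. Apparent Kd rises by 1 + kdeg/koff, the added term being the degradation rate divided by the dissociation rate. With exchange as slow as yours, identical nucleoplasmic brightness could come with much fainter spots. The evidence comes from yeast LacI, so the size in flies is uncertain. To check, image both versions identically and compare background-subtracted spots in nuclei with matching diffuse signal.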